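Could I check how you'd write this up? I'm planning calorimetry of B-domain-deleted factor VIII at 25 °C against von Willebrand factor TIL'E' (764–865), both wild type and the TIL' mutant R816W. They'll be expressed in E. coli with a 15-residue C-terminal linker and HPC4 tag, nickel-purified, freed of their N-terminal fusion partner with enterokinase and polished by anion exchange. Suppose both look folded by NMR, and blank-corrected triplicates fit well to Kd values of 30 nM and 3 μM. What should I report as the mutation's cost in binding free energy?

The cost follows from the ratio of the dissociation constants, as ΔΔG = RT ln(Kd mutant/Kd wild type). The ratio is 100, and RT at 25 °C is 0.592 kcal/mol. The corresponding standard binding free energies are −10.3 kcal/mol for wild type and −7.5 kcal/mol for R816W.

One possible concern is that the retained linker and mildly acidic HPC4 tag affect binding. Both proteins carry them, however, so any common contribution cancels in the difference. To bias the result, the tag would have to interact differently with the two variants, and even a twofold differential effect would amount to only 0.4 kcal/mol. A flexible extension on the end of E', away from the main binding surface in TIL', is unlikely to do that much.

Another is that the mutant preparation could bind weakly because much of it is misfolded. Explaining a hundredfold change that way would require nearly all of it to be inactive, which conflicts with the folded NMR spectra and would be evident in the fitted stoichiometry. Any local rearrangement caused by the tryptophan is properly part of the mutation's cost.

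The two affinities also lie toward opposite ends of the convenient calorimetric range. With an illustrative 10 μM factor VIII in the cell, the ratios of concentration to Kd are about 330 and 3. Both are workable, and although the mutant's enthalpy may be less precisely defined, the well-fitting curves support the affinity comparison.

The result should be reported as ΔΔG = +2.7 kcal/mol (+11.4 kJ/mol) at 25 °C, a hundredfold loss of affinity for B-domain-deleted factor VIII caused by R816W in the tagged TIL'E' fragment. The write-up should give the buffer, both Kd values and the fitted stoichiometries, with uncertainty propagated from the replicate ln Kd values.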